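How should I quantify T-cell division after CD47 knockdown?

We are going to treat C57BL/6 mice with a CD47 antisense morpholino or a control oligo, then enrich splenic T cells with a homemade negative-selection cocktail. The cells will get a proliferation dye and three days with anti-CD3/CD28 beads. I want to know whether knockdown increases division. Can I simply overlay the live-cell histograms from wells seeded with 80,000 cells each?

A live-cell histogram pools everything that survived selection and culture, so a dim peak can contain any cell type that divided. With Miltenyi's Pan T Cell Isolation Kit II, immature NK cells remain because they lack CD49b, CD11b and B220, the markers used to pull NK cells out. Uninfected germline Cd47−/− C57BL/6 mice yield more of these cells than wild types do. NK1.1+ cells also divide in anti-CD3/CD28 cultures, and do so more in knockout cultures.

Knockdown and a homemade cocktail may behave differently, so check your carryover before trusting an overlay.

1. Take an aliquot from every treated and control preparation before dye labeling. Bring along unfractionated spleen to show where the NK gate belongs.

2. Apply Fc block, then stain for viability, CD3, CD4, CD8, NK1.1 and CD122. Do not substitute DX5, which detects CD49b and misses the immature cells.

3. Record CD3+ cells, CD3−CD4−CD8− cells and the NK1.1+ subset of each as fractions of live singlets.

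4. Seed by T-cell number. For 80,000 T cells, a preparation that was 80% CD3+ would require 80,000/0.80, or 100,000 live cells.

5. Restain on day three and draw your histograms from NK1.1-negative CD4+ and CD8+ cells. Avoid relying on CD3 at this point, since activation reduces it on the surface.

If contaminants turn out to be scarce and comparable, you need nothing more. If they are plentiful or differ between groups, they could affect nearby T cells in ways that gating cannot undo. In that case, culture further-purified cells alongside the ordinary preparation at equal T-cell numbers, and accept a T-cell effect only if it persists. Sorting CD4+ and CD8+ cells is the first thing to try, because anti-NK1.1 depletion also takes out NKT cells and leaves NK1.1-negative precursors.

A real knockdown effect can coexist with carryover, so keep the experiment and overlay the gated T-cell histograms.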